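A low intraperitoneal dose of clodronate liposomes does not keep macrophage depletion inside the peritoneal cavity. In C57BL/6 mice, 0.0625 mg eliminates F4/80-high cavity macrophages without overt neutrophilia, yet it also removes most liver Kupffer cells within 24 hours. Any experiment that treats a small intraperitoneal dose as local is at risk: if you verify depletion by lavage alone, you can credit cavity macrophages with an effect that belongs to another tissue.

Refilling does not mean the original population is back. The liver repopulates with TIM4-negative Kupffer cells, probably derived from monocytes. In the omentum, the TIM4-positive fraction of macrophages is reduced about two weeks after dosing. The likely explanation is partial killing and replacement, although incoming cells could instead be diluting surviving residents.

To empty the cavity, 0.0625 mg in 250 µl PBS is a workable regimen, provided you expect liver depletion too. Check your own preparation by giving three or four mice liposomes and as many PBS, then counting total and TIM4-positive macrophages in lavage, liver and omentum at 24 hours. After refilling, stain for TIM4 rather than relying on totals, and keep TIM4-negative cells in your Kupffer gate.

TIM4 does not reliably identify original omental macrophages in long experiments. After peritoneal inflammation, monocyte-derived cells there acquire it within about eight weeks. Use fate mapping if origin matters on that timescale.

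Attributing an outcome to cavity macrophages takes an independent test. Adding them back and looking for rescue is the first thing to try, though it is not a proven way to separate the tissues' contributions. Transfers of 100,000–200,000 purified congenic cavity macrophages engraft when given intraperitoneally eight days after depletion. Check where they settle: resident donor cells barely enter the omentum in undepleted, uninflamed mice, but reach it within eight days in depleted ones.

Liver depletion is established for a single 0.0625 mg dose of Liposoma liposomes. With a lower dose, another supplier, another strain or an inflamed cavity, run the 24-hour check before calling depletion local.

If you only need an empty cavity for engraftment, go ahead. If liver or omental macrophages could influence your readout, report the result as an effect of depletion across several tissues until an independent test ties it to the cavity.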